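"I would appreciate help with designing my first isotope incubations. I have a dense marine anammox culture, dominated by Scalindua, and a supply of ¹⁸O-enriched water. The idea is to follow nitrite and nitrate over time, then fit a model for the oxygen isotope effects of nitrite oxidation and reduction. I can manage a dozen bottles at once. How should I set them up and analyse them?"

Spend those bottles on four waters in triplicate. Fitted oxygen effects in dense Scalindua cultures shift by several per mil with the label, and a single water would leave that invisible.

Use unlabelled water and about +26, +57 and +110‰, dividing every biomass batch among them. Fit each bottle alone and include exchange, since nitrite swaps oxygen with water within hours. Plot both oxygen effects, any nitrogen effects and the nitrate term (⅔ of the oxidation effect plus ⅓ of the water-incorporation effect) against water δ¹⁸O. Expect oxidation to trend negative, taking the nitrate term with it, and reduction to trend positive. The design reveals this without curing it.

If you see drift, refit with a common biological exchange rate fixed in turn at 0.108, 0.120, 0.132, 0.150 and 0.180 per hour. Expect 0.150 to flatten the reduction trend but leave the oxidation trend, and treat this purely as a sensitivity check.

Pool only if the estimates are tight, agree and are not simply your priors. Otherwise, list them by water and use the range as uncertainty.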